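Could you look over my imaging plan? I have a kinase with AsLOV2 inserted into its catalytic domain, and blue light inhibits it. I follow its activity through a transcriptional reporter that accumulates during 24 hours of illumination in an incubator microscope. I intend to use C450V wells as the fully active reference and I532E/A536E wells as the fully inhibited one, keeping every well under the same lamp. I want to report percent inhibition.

Those percentages could be wrong at both ends of the scale. Over a day of light, either mutant may still switch, by tenfold or more in a strong construct, so neither is a guaranteed fixed reference. Make Q513L (full-length phototropin numbering) your dark-state control, and add shielded wells for every construct, including the parent and insert-free kinase. After subtracting background, calculate inhibition as 100 × (1 − light/dark) for the parent. Published experience is mixed, so trust Q513L only if its lit and shielded outputs both resemble the shielded parent's.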